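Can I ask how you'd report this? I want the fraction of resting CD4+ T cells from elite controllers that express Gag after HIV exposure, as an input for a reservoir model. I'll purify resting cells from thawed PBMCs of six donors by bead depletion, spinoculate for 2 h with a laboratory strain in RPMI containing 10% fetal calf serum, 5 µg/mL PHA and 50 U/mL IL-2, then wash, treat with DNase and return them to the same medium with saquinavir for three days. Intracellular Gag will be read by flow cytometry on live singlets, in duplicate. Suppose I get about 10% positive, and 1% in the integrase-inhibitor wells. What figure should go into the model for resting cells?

The subtraction is easy, but first consider which cells it describes. Medium containing PHA and IL-2 comes from protocols for growing HIV in activated T-cell blasts. Those protocols work well because stimulation raises dNTP pools, relieves SAMHD1 restriction and supplies the transcription factors that drive viral expression. Resting cells lack those properties, and yours will be in 5 µg/mL PHA and 50 U/mL IL-2 from spinoculation until staining.

Could they stay resting because purification removed accessory cells? That can weaken the response to PHA, but bead depletion usually leaves some behind, and added IL-2 supports the cells that respond. Even a responding minority could supply most of your Gag-positive cells, since activated cells are far more permissive. Over three days, I would expect substantial activation, with division and death also changing the denominator. Spinoculation or the virus itself might cause some signalling, but these generally leave resting cells without conventional activation markers and are minor beside a mitogen.

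Your other controls answer different questions. Saquinavir limits spread, while the integrase-inhibitor wells estimate signal from incoming virions, unintegrated DNA and background staining. Neither shows that the cells stayed at rest.

I would therefore put no figure from this experiment into the model for resting cells. Report it as about 9% integration-dependent Gag positivity (10% minus 1%) in initially resting CD4+ T cells stimulated with PHA and IL-2. The resting value is probably considerably lower, but no conversion factor will recover it. Repeat the experiment without PHA or IL-2 throughout, keeping saquinavir and matched integrase-inhibitor wells, with a stimulated arm as your positive control. Confirm at harvest that the cells remain negative for CD25, CD69 and HLA-DR and have not divided. Use that background-subtracted fraction, labelled as a day-three value after spinoculation.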